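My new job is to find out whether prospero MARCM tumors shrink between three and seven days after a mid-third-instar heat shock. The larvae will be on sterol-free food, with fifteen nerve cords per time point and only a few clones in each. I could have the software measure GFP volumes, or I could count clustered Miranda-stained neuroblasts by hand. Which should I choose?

The software is quicker, but it assumes that cells advertise themselves equally well at both ages. Whenever a cell's decline also erases its signal, those furthest along go unrecorded. I remember this from cell killing in fly wing discs, where a stress reporter can seem to label only survivors, probably because advanced death depletes it.

My cells could fade without dying. GFP volume would fall, and I'd report shrinkage in tumors that had merely stopped. The disc problem is eased by changing the schedule, but I need day seven.

By then, late-induced prospero neuroblasts are known to look quiescent, with many Miranda-positive but GFP-negative. So I'll count by hand, with the green channel off, including every cell in each supernumerary cluster and accepting nuclear Miranda. Afterwards I'll score GFP and phospho-histone H3. Stable numbers with fewer green cells and little mitosis would point to arrest. If Miranda counts drop too, I'll test for death and differentiation.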